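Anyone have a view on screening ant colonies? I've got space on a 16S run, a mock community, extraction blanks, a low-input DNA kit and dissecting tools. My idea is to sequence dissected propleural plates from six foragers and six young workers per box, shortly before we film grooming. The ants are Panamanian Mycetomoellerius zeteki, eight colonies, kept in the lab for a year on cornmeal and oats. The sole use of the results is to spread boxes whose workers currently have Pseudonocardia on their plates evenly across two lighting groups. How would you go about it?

With only eight colonies, the tempting shortcut is to look for white bloom on the plates under a dissecting scope. But bloom suggests actinobacteria without identifying the genus. Attine ants can carry other filamentous actinobacteria that look much the same, and a thin Pseudonocardia population might not show at all. After a year on cornmeal and oats, you also can't assume these colonies carry whatever they had in Panama. Since you want to balance Pseudonocardia specifically, and already have space on a run, sequencing earns its place. Culturing would be slow, and a failure to grow would tell you little.

Could 16S give you the wrong assignment? It resolves strains poorly, but you only need the genus. Gut and garden bacteria could swamp a whole-ant extract, but dissecting the plates removes most of that material. The samples will be tiny, so reagent contamination and stray reads matter, and your blanks are there to reveal them. Actinobacteria can resist lysis, although a partial bias matters much less for calling presence than for estimating abundance. Your mock community also covers gross failures of amplification and classification.

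The sampling looks sensible too. Cuticular growth varies with age and task, so taking both young workers and foragers protects against missing it in one class. If even a third of workers carried detectable amounts, twelve independent picks would miss them less than one percent of the time. Nestmates aren't perfectly independent, but that is ample for sorting boxes. Dissection means you won't film those particular ants, which is fine because you are assigning whole boxes, and sampling shortly before filming leaves little time for their status to drift.

It may turn out that every box is positive, or that none is. Either result would simply mean that presence can't differ between your lighting groups.

I'd go ahead as you describe. Sequence the plates with the blanks and mock, call boxes positive where Pseudonocardia stands clearly above background, and split those evenly between the two lighting groups.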